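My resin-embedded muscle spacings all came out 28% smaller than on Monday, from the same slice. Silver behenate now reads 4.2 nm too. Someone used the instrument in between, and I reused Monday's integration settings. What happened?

Most likely the detector was moved further back, and Monday's distance no longer applies. Silver behenate should read 5.84 nm, and 4.2 nm is also 28% low, so the error is in the q scale and your slice is fine. The true distance would be about 1.39 times Monday's, which pushes the rings outward and makes spacings look smaller.

If the energy is adjustable, a wavelength 1.39 times longer would do the same thing. The log or the previous user can tell you which changed, although file headers may be stale.

You shouldn't need to remeasure.

1. Recalibrate from today's silver behenate image with the confirmed wavelength, assigning the first ring to q = 1.076 nm⁻¹. Refine the beam centre as well as the distance.
2. Redraw the mask, since the beamstop may have moved too.
3. Reintegrate the raw frames, using a background taken in the current geometry, and rerun the fits. The spacings should now match Monday's.
4. Check that your outermost peak still lands on the detector, because the q range will have shrunk.

For a quick look meanwhile, multiply today's spacings by 1.39. This all assumes that nothing moved between today's sample and calibrant, so it's worth recording silver behenate every session and saving its calibration beside the data.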